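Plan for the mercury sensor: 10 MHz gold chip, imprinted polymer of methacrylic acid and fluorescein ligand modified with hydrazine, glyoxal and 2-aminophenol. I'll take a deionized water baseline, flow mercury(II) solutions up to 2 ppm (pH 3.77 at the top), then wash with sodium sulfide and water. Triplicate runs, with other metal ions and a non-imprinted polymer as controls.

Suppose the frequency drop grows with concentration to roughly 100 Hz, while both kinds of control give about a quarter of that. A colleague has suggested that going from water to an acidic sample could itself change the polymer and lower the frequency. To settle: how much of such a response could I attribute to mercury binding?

Acid can change a polymer's charge and water content, and the crystal would register that. To explain this result, though, it would have to affect the imprinted film about four times as much as the non-imprinted one. Both have essentially the same ionisable groups and meet the same mercury solutions at the same pH, so a general acid response is already included in the control's roughly 25 Hz. The imprinted film's similarly small response to other metals also argues against it simply reacting more strongly to any change from water.

The direction is unfavourable too. Lowering the pH to 3.77 protonates methacrylic acid groups, which tends to shrink the film, expel water and raise the frequency. Bulk density and viscosity barely change at about 0.2 mM acid.

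I can therefore attribute roughly 75 Hz, or three quarters of the top response, to selective mercury binding arising from imprinting. The remaining 25 Hz covers non-specific uptake, including some mercury, together with any pH effect.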